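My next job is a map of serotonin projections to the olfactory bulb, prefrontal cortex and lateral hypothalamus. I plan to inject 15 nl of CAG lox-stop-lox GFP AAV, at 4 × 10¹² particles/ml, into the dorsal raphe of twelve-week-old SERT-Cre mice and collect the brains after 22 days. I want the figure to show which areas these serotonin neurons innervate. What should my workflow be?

The tempting route is to check the raphe cell bodies and then trace everything green. But this vector can express without Cre, and a mostly specific injection site won't vouch for every axon. Under my conditions, roughly 1–10% of GFP axons in the medial forebrain bundle lack serotonergic staining. Leak into long-range neurons probably contributes, while some may just stain weakly. I can't apply that range to my targets, so each needs its own confirmation.

First, I'll add several Cre-negative mice to the surgery schedule, keeping lot, dose, site, survival time and staining identical. Fluorescent beads in the injections will let me distinguish a blank brain from a missed raphe.

Next comes the step that matters most, which is co-staining all three terminal fields. Sections will spend 48 hours at 4°C in chicken anti-GFP at 1:1,000 and goat antibody against the serotonin transporter (SERT) at 1:5,000, followed by fluorescent secondaries. Rabbit anti-serotonin at 1:5,000 would also serve as the marker.

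I'll then take confocal stacks with the 63×/1.4 objective at one Airy unit. A fiber passes only when the marker follows it through successive planes. I'll also check that serotonin axons beside it stain at the same depth, since a negative fiber in unstained tissue tells me nothing.

In the Cre-negative brains, I'll search the injection site, the tract and the targets. Long GFP axons would mean that leak can contaminate whichever fields they enter. If bead-confirmed injections consistently show only local label or none, leak is unlikely to affect my distant targets, and I'll look to weak staining or off-target Cre to explain marker-negative fibers in the Cre-positive mice.

Finally, I'll tabulate GFP-only fibers separately as unconfirmed. The bulb, cortex and hypothalamus will each go into my serotonin figure only once their own GFP axons have passed.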